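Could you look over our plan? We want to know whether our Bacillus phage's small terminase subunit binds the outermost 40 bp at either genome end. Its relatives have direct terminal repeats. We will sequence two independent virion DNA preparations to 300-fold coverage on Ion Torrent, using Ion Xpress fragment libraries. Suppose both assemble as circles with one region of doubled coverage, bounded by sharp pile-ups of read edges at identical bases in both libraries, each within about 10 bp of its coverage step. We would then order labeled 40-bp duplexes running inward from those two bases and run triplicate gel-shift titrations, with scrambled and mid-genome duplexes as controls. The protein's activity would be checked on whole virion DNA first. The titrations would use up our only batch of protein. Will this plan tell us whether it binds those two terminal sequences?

A circular assembly with one doubled region is what a linear genome with direct terminal repeats should give, because the assembler merges the two copies. An internal duplication could also double the coverage, but it would not readily explain sharp read edges at both boundaries. Chance breakage is no concern either, at 300-fold depth in two preparations. I would trust that you had found the repeat.

Your probes demand more, though. Are the pile-up bases the very last bases of the packaged DNA? A read begins where an adapter was joined, after enzymatic shearing and any processing of the ends, and it may then be trimmed by software. If those steps consistently remove a little terminal sequence, you get a sharp edge slightly inside the true end. Both libraries share that treatment, so they would agree on the same wrong base. The coverage step comes from the same reads and would move with it, and agreement within 10 bp leaves a quarter of your probe in question anyway. Nor would the assembly show a gap, since bases lost from one tip are supplied by the repeat copy at the other end.

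With such an offset, your duplex would lack the outermost bases and carry extra internal ones. If the protein needs the missing bases, you would see no shift and wrongly conclude that it ignores the end. If it did shift, you would have shown binding to a different sequence from the one you meant to test. Scrambled and mid-genome duplexes test specificity, and whole virion DNA tests activity, so every control could behave while the only batch of protein was spent on misplaced probes.

Your coordinates may well be right, but these data cannot establish them to the base. Before ordering, run Sanger reactions outward off both ends of unsheared virion DNA, looking for the abrupt signal drop and allowing for the extra untemplated A. Design the duplexes from those ends, then run the titrations as planned.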